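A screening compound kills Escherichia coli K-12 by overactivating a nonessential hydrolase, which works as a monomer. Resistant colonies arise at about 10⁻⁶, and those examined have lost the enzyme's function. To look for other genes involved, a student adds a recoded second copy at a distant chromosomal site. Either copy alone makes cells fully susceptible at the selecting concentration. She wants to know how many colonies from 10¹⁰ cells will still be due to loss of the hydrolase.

A colony appears when a cell has acquired, before plating, enough mutations to escape killing. The expected count is therefore N × f, where N is the number of cells plated and f is the frequency of that genotype.

To find f, ask how many copies must fail. When a drug activates an oligomer, one can be enough, since faulty subunits can lock good ones into inactive complexes. This hydrolase works alone, so a damaged molecule has no partners to trap. The remaining copy also supplies enough enzyme to kill the cell. Both copies must fail, and ordinary multiplication applies.

For independent mutations, f ≈ f₁ × f₂ = 10⁻⁶ × 10⁻⁶ = 10⁻¹². Recoding supports independence by limiting gene conversion between the copies. The expected count is then 10¹⁰ × 10⁻¹² = 0.01 colonies, as an order-of-magnitude estimate.

She should run the full selection from several independent cultures, restreak the survivors on the compound, and sequence their genomes. Any confirmed survivors are likely to carry changes elsewhere, for example in uptake or efflux genes.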